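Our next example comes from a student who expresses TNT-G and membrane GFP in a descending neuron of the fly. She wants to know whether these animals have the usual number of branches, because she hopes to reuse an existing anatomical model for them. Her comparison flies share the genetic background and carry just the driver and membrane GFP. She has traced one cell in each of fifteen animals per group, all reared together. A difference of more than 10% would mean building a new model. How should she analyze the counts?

A hasty verdict would send her back to the fly room on the grounds that her control might be concealing part of the effect. That would cost weeks and misread her design.

Recall when that worry applies. Many experiments use the inactivated toxin, IMPTNT-V, as their only reference. There is limited evidence that this construct nudges branching by itself, possibly through leftover activity. When it nudges in the same direction as active toxin, subtracting one group from the other removes part of the real change. The remedy is to obtain a baseline from flies with no toxin construct.

Now look at her comparison flies. They carry the driver and GFP, so she already has that baseline. They contain no toxin protein that could retain activity, and the ordinary two-group comparison answers her question.

She should begin by checking that fine branches are equally visible in both sets of images. She then counts dendritic and presynaptic branch points separately, since an unchanged total could conceal growth in one region and loss in another. For each region, she subtracts the comparison mean from the TNT-G mean. The standard error is the square root of the sum of the two squared standard errors, and with her sample sizes the 95% interval extends a little over two standard errors on either side.

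She now compares each interval with 10% of the corresponding baseline mean. If every interval lies within that margin, the counts support reusing the model. If one lies wholly outside it, she needs a new model. If an interval straddles the boundary, she needs more cells.

Should she later ask why the branches changed, she would add IMPTNT-V to control for transgene expression and Kir2.1 to test the role of activity. Today she is asking whether these animals differ from normal, and her two groups are the right ones.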